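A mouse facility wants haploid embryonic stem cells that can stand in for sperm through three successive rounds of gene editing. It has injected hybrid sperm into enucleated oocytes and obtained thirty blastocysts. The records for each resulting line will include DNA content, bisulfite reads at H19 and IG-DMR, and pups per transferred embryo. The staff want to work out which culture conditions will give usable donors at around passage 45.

Each cell inherits one methylated copy of each region. Late methylation therefore depends on establishing a line and then preserving those marks through many divisions.

First, MEK inhibition erases imprints, while omitting inhibitors yields fewer lines. This points to Src inhibition throughout: use a2i/LIF (1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF) on feeders.

Second, outgrowths begun without serum fail to passage. Zona-free blastocysts must therefore start in supplemented DMEM with 15% fetal bovine serum.

Third, imprints erode in serum even with a2i. If a fraction r survives each passage, roughly rⁿ survives n passages, ignoring selection. Small losses are invisible early but eventually reduce births, so minimize n in serum.

It follows that after one or two passages, cultures should move permanently to 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX, retaining a2i/LIF. Waiting is costly because lost imprints do not return.

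The evidence covers few lines and does not separate serum from other medium changes. Keep sorting haploids, and bisulfite-sequence both regions early, late and after every edit.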